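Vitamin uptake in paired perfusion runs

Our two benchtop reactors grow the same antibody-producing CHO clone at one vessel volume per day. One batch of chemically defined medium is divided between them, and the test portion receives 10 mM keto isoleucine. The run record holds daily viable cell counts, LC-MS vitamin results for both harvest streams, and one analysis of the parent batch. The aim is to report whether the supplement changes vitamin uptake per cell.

1. Assay riboflavin in both finished media with a labeled internal standard. Keto isoleucine can remove over half before cells arrive, though that estimate is rough and thinly supported. Thiamine forms adducts but stays essentially unchanged.
2. Repeat on cell-free medium under storage and reactor conditions, because losses may continue.
3. Calculate uptake as perfusion rate × (inlet − outlet)/viable cell density, using each reactor's measured concentrations and subtracting in-vessel chemical loss. The parent batch value would count vanished riboflavin as consumed.
4. If riboflavin differs, restore it and retest, since a shortage could mimic a supplement effect.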